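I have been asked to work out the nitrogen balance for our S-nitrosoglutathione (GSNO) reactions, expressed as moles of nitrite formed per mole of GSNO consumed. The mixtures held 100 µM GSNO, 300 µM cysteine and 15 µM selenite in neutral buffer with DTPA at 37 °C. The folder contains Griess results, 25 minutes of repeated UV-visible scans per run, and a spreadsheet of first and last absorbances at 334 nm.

My yield is only as good as its denominator, so I need to settle how much GSNO disappeared. First minus last is tempting. However, with this much selenite and cysteine, GSNO is probably gone in around five minutes, after which other products can raise A334 to a stable level. Subtracting A500 would leave part of that signal behind. I could count only half the real consumption and nearly double the yield.

I will therefore rebuild each trace as A = A334 − A500 and record the depth and time of its trough. Consumption is then 100 µM × (A_start − A_min)/A_start. I also need to see whether the GSNO band is absent from the scan at the trough, and whether uncorrected A480 grows, which would signal secondary products.

If there is a rebound, my consumption figure is a floor and my yield is a ceiling. I should not read missing nitrite as leftover GSNO either, since recovery may be only about 70% even when decomposition is complete.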